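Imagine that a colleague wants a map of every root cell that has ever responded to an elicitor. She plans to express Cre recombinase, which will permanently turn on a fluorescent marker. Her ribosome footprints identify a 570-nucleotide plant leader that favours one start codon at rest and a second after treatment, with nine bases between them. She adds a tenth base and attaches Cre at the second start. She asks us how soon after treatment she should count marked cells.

Notice that the mark is permanent. A little Cre made at any time before treatment can label a cell and all its descendants, so no counting schedule will help unless the cassette is quiet at rest. Hers probably is not. The frameshift takes care of ribosomes that begin at the first start, but some scan past it and make Cre.

Here is how we rebuild it. First, keep the full leader, because a short piece near the starts may not switch.

Second, give the first start a strong Kozak context, which in plants means adenine-rich with a purine at minus three. Third, add about fifteen nucleotides between the starts, for instance five histidine codons. These two steps matter most, and you should take them together, because each alone can leave background. You might fear that we have ruined the switch. Yet elicited ribosomes can still bypass a strengthened start, even without the gene's own coding sequence downstream.

Fourth, keep her extra base and count. Nine plus fifteen plus one is twenty-five, which is not a multiple of three, so the first start is an out-of-frame decoy. Fifth, make sure we have created no additional start, and that the decoy frame meets no stop before Cre begins, since ribosomes could then reinitiate.

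Sixth, test it, because this approach comes from a single leader with an unknown mechanism. Using luciferase, compare the combination with frameshift-only, context-only and spacer-only versions under mock and elicitor treatment. Include in-frame positive controls, and confirm that protein climbs without a rise in mRNA. If it leaks or responds weakly, change the spacer in threes and adjust the context.

Finally, look for marked cells in untreated stable Cre lines. Once those roots stay dark, she can run a time course and learn when to count.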